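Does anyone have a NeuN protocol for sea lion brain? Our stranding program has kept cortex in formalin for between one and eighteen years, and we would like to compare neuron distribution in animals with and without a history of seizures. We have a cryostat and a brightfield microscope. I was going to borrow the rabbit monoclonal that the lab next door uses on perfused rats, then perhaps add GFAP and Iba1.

Success in freshly perfused rat says little about an eighteen-year-old jar. Antibodies to NeuN differ sharply in their tolerance of long fixation, and being monoclonal guarantees nothing. In human cortex, Abcam's rabbit ab177487 is usable at one year but can lose nearly all labeling by five. Their mouse ab104224 can remain usable for two decades, which makes it the better candidate.

That guidance rests on limited human material, and labs do not all agree. Treat sea lion as unvalidated and check it yourself:

1. Cut 50-μm cryosections from your longest- and shortest-fixed animals. Test ab104224 alongside at least one other NeuN antibody.
2. Put the sections in tubes containing 10 mM citrate and 0.05% Tween 20, pH 6.0. Stand the tubes in boiling water for 20 minutes, then on ice.
3. Quench endogenous peroxidase. Give the sections one hour in 50% ethanol and two hours in 10% goat serum with 1% albumin.
4. Leave them floating in primary for 18 hours at room temperature, beginning at 1:5,000 for ab104224.
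5. Use biotinylated anti-mouse IgG at 1:200 for an hour, substituting anti-rabbit for a rabbit primary. Follow with an hour in avidin-biotin complex.
6. Develop with glucose oxidase-nickel-DAB for roughly ten minutes. Find a time that suits both extremes and keep it for all animals.

You want labeled nuclei, with some cytoplasm, across the gray matter. If only the older animals are blank, try a different antibody before blaming seizures. Cresyl violet can establish that neurons are there, but it fades too and cannot calibrate intensity.

Finally, pair affected and unaffected animals by years in formalin, or use those years as a covariate. Hold imaging settings constant, average fields per animal, and regress each stain on duration. NeuN and Iba1 tend to decline while GFAP sometimes climbs, so storage could imitate neuronal loss with gliosis.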